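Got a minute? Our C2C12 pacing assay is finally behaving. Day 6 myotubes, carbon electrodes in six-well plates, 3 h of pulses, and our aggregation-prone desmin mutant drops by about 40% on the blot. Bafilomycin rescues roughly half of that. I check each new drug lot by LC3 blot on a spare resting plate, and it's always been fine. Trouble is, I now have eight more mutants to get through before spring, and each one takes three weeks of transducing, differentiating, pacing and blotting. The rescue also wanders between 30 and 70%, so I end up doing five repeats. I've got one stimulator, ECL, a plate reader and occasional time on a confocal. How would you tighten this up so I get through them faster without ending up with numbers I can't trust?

I'd move the readout to your plate reader and run the mutants in parallel, but first check that bafilomycin works in the paced wells. Your resting plate only validates the lot. Pacing may weaken the block in the cells themselves, though that's uncertain in myotubes. Carbon can also adsorb hydrophobic drugs and release them later, and electrolysis may degrade them. Any of these could explain your wandering rescue.

Blot LC3-II in paced and unpaced mutant myotubes, with and without drug, harvesting as pacing ends so it can't rebuild. If the drug raises it much less with pacing, you can't call the unrescued half autophagy-independent. In that case, check viability and lysosomal acidity, and incubate drug medium for 3 h in cell-free wells with no electrodes, idle electrodes or pulsing electrodes, then transfer it to resting cells and blot LC3-II, alongside matching vehicle media. Include a few dilutions, since a saturating dose hides losses. If potency drops, retitrate under pacing or try platinum. If it doesn't, try leupeptin plus E-64d, also checked under pacing. Either way, pretreat for an hour, typically at 100 nM bafilomycin, fix the medium volume and keep separate electrodes for drug and vehicle.

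Also check once that the missing 40% isn't in your pellet by comparing your usual lysate with whole cells in SDS/urea. Desmin extracts poorly, so a solubility shift can pass for clearance.

For speed, tag the mutants with HiBiT, transduce them all together and freeze selected pools at low passage. Each repeat then costs about a week. Use doxycycline induction if the mutants impair fusion. Keep pacing in six-well plates, and read aliquots in a white 96-well plate, normalized to total protein. Aggregates can hide the tag, so denature, dilute to a level the reagent tolerates, and confirm that your current mutant reproduces its blot result. If it doesn't, use untagged pools and a dot blot with a dilution series.

Stagger differentiation so you can pace two plates a day. Screen all eight for loss in three independent differentiations, with wild type and your current mutant as references, then test rescue only on the responders. Compare paced with unpaced within each drug condition, and report that difference rather than percent rescue. With a 40% drop, an eight-point blot error alone turns 50% rescue into 30 or 70%. Save westerns and confocal time for confirming hits, including LC3-II on the rescue lysates.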